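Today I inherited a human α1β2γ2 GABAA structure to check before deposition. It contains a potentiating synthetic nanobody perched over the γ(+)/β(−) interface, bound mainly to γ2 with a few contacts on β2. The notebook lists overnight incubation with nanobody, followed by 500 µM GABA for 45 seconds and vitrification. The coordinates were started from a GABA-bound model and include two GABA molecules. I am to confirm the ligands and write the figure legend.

The nanobody had all night, and GABA came afterward for only 45 seconds. That makes those few β2 contacts important, because the same chain carries loop C for one GABA pocket. A potentiator could have pushed it into its activated pose from above, sealing the pocket while it was vacant. I expect GABA under the other β2's lid, but this copy may just be left over from the template. Neither 500 µM nor a good backbone fit settles it.

I'll delete both ligands, use an unsymmetrized map, and judge the suspect site at the contour where the other GABA is strong, provided the side chains look equally good. I'll score tilt and closure separately against agonist and antagonist references.

I'm extrapolating from scant evidence at a different interface, so I'll request matched GABA-first grids, plus binding and washout checks. Filling only after reversal would support exclusion, whereas two blanks would raise competition, negative cooperativity or resolution. The legend will give the addition order and claim only the GABA I can see, without ruling out low occupancy elsewhere.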